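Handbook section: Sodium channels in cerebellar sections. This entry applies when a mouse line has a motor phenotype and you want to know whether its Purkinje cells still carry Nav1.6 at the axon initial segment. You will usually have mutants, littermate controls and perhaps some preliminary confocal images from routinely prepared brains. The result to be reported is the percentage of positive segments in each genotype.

1. Treat any deficit seen only in paraformaldehyde as unconfirmed, and restain before claiming even reduced levels. Poor detection can undercount one genotype more than the other, and the gap can vanish with glyoxal and a better antibody.
2. Perfuse with PBS followed by 3% glyoxal, 0.75% acetic acid and 20% ethanol, pH 5.0, aiming to limit epitope masking. Postfix overnight.
3. Protect against ice damage with 10% then 30% sucrose, one night each. Freeze in OCT and section at 20 µm.
4. Reduce background by blocking for at least two hours in 10% goat serum and 0.3% Triton X-100 in 0.1 M phosphate buffer.
5. Pilot Nav1.6 antibodies on controls, where nearly every segment should stain. Apply the best with anti-Kv1.2 overnight at room temperature, wash, add secondaries for two hours and wash again.
6. Find segments by their surrounding Kv1.2-positive pinceau, because ankyrin-G crowds the granule layer. Confirm pinceaux in both genotypes; they are visible by postnatal day 17.
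7. Report the percentage of these segments containing Nav1.6 per mouse. Test function by recording, since equal percentages can conceal reduced current.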